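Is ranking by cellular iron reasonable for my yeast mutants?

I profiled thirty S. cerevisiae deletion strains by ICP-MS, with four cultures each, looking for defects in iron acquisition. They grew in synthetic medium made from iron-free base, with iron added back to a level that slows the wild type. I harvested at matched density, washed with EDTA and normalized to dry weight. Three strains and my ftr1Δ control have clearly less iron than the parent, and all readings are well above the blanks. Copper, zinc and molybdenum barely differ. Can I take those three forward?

Yes, take them forward. Iron rankings can mislead in nutrient-sufficient medium, where uptake mutants may maintain normal iron and sometimes reveal themselves only through raised molybdenum. Your medium is iron-poor enough to slow the parent, so that concern does not apply. The cells depend on high-affinity uptake, and your ftr1Δ control shows that a defect registers directly as less iron. Flat molybdenum is no argument against your candidates, since that marker cannot be assumed to work under iron limitation.

Carry on with the ordinary analysis. Correct for any plate effect, then calculate Z = (strain iron − parent median) / robust standard deviation. A cutoff near −3.5 is a sensible start, provided that it recovers ftr1Δ and keeps false discoveries acceptable. Check that the replicates agree.

For the three candidates, see whether extra iron restores growth, and try copper as well, because the high-affinity system requires it. Put each gene back to confirm that the deletion causes the phenotype. A short-term uptake assay will then help distinguish reduced import from altered storage.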